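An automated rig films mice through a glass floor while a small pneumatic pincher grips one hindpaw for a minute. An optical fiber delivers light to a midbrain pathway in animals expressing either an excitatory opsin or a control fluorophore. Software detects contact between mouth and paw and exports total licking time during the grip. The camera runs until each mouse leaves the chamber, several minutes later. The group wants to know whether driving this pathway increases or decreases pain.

Consider how the exported number arises. If a mouse shakes its paw for S seconds and rarely licks while shaking, about 60 − S seconds remain. Licking time is then roughly p × (60 − S), where p is the share of the remainder spent licking. Stronger pain can raise S enough to lower this product, while analgesia lowers p. The software can therefore report the same decline for opposite effects.

Separating them requires S. Mark the start and end of each shaking and licking episode, and treat both behaviors during the grip as main outcomes, reporting seconds and bouts.

Release gives a sensitized mouse a chance to lick, while controls soon settle. Make licking after release the third outcome, using a fixed window of about five minutes that outlasts control recovery.

More shaking with persistent licking afterward indicates heightened pain. Infer relief only if responding falls, nothing replaces it, and movement is normal. Check that light alone evokes neither behavior. Competition for time is likely but unproven, so plot shaking against licking for each animal.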